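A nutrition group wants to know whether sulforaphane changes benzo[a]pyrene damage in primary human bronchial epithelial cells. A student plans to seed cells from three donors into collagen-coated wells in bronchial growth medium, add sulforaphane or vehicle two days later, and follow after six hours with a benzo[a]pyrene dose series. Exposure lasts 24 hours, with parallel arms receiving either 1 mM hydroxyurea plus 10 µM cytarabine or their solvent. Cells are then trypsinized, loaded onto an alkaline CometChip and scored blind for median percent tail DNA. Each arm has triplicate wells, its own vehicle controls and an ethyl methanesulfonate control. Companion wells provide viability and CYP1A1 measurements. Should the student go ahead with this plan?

Benzo[a]pyrene needs metabolic activation, and its bulky adducts are poorly detected by an ordinary alkaline comet assay. The design covers both difficulties. Bronchial epithelial cells can generally induce CYP1A1 within the exposure period, the companion wells will show whether these donors do, and hydroxyurea with cytarabine holds excision repair gaps open so that they register as breaks.

The more serious risk is that sulforaphane-treated wells differ from vehicle wells in proliferation as well as adduct burden. Cells will probably still be dividing two days after seeding, and the inhibitors can produce breaks by stalling replication. If sulforaphane slows division, it could lower that background and appear protective. However, each arm has its own vehicle controls, so the effect would show up without benzo[a]pyrene and can be separated reasonably well from a change in the dose response. The size of the background is hard to predict, but the ethyl methanesulfonate controls will show whether additional damage remains detectable above it.

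Toxicity could inflate the tails or remove the most damaged cells, but the viability wells identify the doses affected. Trypsinization and scoring are shared across treatments, and each donor serves as its own comparison, so none of these is a likely source of bias. Trapped breaks do reflect repair activity as well as lesion number, which limits claims about mechanism without preventing a useful answer on whether sulforaphane changes the damage response.

The student should go ahead as planned. The result to read is the benzo[a]pyrene-dependent rise above each arm's own baseline at doses that preserve viability, compared with and without sulforaphane across the three donors.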